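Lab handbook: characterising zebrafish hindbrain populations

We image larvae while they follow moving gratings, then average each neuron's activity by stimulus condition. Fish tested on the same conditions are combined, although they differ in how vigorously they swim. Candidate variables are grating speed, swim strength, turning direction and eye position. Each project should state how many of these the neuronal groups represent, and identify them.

1. Centre and normalise responses and candidates, mirror the responses, and apply spherical k-means, so tuning shape determines grouping.
2. Score every subset's nearest-signed-variable partition against those clusters with adjusted mutual information (AMI), which discounts chance agreement.
3. Treat the peak count as conservative, because correlated variables and differences between fish can merge clusters.
4. Count separately by regression, stopping when another variable explains under 5% more responses. Report the best AMI subset at every size, highlighting this one.
5. Run simulations with known variables, since no general correction factor exists.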